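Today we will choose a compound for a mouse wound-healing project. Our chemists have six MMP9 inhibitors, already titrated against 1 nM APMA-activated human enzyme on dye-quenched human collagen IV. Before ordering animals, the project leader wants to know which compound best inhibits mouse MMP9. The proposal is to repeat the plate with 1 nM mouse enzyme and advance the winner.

Change the substrate before you rank anything. At this concentration, human MMP9 digests human collagen IV, but expect active mouse MMP9 to follow the blank. Percent inhibition is 100 × [1 − (inhibited − blank) / (uninhibited − blank)], so you would be dividing by noise. Titrate the compounds on 25 µg/ml dye-quenched gelatin for 30 minutes, starting with 1 nM mouse or 0.25 nM human enzyme. Choose your winner only if uninhibited wells clearly exceed the blank. Evidence for the mouse collagen failure is thin, so check it in a few spare wells.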